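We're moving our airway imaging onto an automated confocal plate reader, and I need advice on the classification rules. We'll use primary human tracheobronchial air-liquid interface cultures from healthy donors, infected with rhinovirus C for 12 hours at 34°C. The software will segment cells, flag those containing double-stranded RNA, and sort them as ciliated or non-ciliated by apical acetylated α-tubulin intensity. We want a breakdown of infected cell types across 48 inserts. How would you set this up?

A quick run with that rule would put infected cells of the ciliated lineage into your non-ciliated bin. In these cultures, rhinovirus C double-stranded RNA (dsRNA) sits mainly in cells expressing the lineage marker FOXJ1, and only some of them have an apical tuft. Their tubulin can be dispersed instead, so adjusting the apical threshold won't fix the rule. The support for this is images, without counts, and laboratories get differing results, so build a check into the run.

1. Fix infected inserts and matched mocks in 4% paraformaldehyde for 15 minutes. Quench in 25 mM ammonium chloride for 10 minutes, permeabilize in 0.2% Triton-X for 15, and block in 10% serum for 10.
2. Incubate overnight at 4°C with anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200).
3. Apply isotype-specific secondaries at 1:200 for 2 hours. Add A647-conjugated anti-acetylated α-tubulin 6-11B-1 (1:50) last, then Hoechst.
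4. Acquire stacks at 1 µm steps. Use orthogonal views to confirm that the software puts each nucleus, dsRNA signal and tuft in the right cell.
5. Make nuclear FOXJ1 the lineage rule. This is the change that matters most. Export tuft status as an independent column.
6. Cross-tabulate the two calls for dsRNA-positive cells. The untufted, FOXJ1-positive group is the one your original rule would misclassify. If many cells turn out to be tufted but FOXJ1-negative, you need another lineage marker.

Don't have the software label untufted cells as damaged. Infection may move tubulin away from the apex, but some of those cells may be immature and never have had cilia. FOXJ1 gives their lineage in either case.

Expect most infected cells to be FOXJ1-positive, with tufts on only part of that group. With that confirmed, process all 48 inserts using FOXJ1 for cell type, and export the tufted fraction as a second readout.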